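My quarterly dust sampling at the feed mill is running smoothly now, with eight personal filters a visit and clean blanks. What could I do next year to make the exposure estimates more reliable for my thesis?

I'd put next year's effort into repeat measurements on the same workers, chosen at random within each job. With clean blanks and a working method, your main uncertainty is now how much exposure varies between people and between days, which is often several-fold.

- Build in repeats. Define three or four job groups, such as intake, milling, bagging and cleaning, and aim for about five workers per group, each measured three times. That is 45 to 60 samples. If you're limited to 32, eight people measured four times is workable, but supports fewer comparisons between jobs.

- Spread out the days. Eight samples from one visit share the same weather and production, so you currently have only four independent days a year. Eight visits with four filters each would give a better annual mean for the same analytical cost. Pick dates at random within each season, including nights if they're worked.

- Record what drives exposure. Note time on each task, ingredients, tonnage, extraction status and any sweeping or compressed air use. These let you explain your results, and are hard to reconstruct later.

- Measure your precision. Run a side-by-side duplicate on about one sample in ten, keep taking field blanks, and check flows before and after sampling, covering as much of the shift as possible. If you use seven-hole heads or closed-face cassettes, pair a few with an IOM as well, since they can read low in coarse dust and identical duplicates won't show that.

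Before fixing the schedule, fit a mixed model to this year's log-transformed results, with job as a fixed effect and worker and date as random effects, as far as the data allow. Large differences between workers call for more people, while large daily swings call for more days. Report geometric means and standard deviations with confidence intervals, plus arithmetic means if you're estimating cumulative exposure.

If your thesis concerns respiratory symptoms, spare money would be well spent on endotoxin in a subset. If it concerns controls, borrow a direct-reading monitor to find the peaks. Either way, keep the same heads and filters for the main series so that you can pool both years.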